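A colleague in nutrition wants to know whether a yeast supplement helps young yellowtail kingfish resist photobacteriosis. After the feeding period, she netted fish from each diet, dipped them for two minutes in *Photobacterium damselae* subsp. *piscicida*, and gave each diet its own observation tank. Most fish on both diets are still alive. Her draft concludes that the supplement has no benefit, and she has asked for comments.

Reporting no benefit could discard a useful supplement that was never properly tested. This bacterium seems to have trouble crossing sound skin and mucus, so most undamaged kingfish survive a short dip regardless of diet. Even 10⁷ CFU/mL is unreliable.

The repeat needs a uniform point of entry. Once wounding is approved, someone blind to diet should anesthetize each fish and cut the tail by 1–2 mm immediately before the two-minute dip. Deaths should then track concentration. Because support for this is slim, she should first try tenfold steps from 10⁴ to 10⁷ CFU/mL in control-fed fish, cut and uncut, and select the level at which 60–80% of cut fish die.

She should also mark the diet groups and mix them equally in each tank, because diet and tank are currently inseparable. Uninjured tankmates seldom become infected. Cut fish dipped in sterile seawater, some mixed in and some on separate water, will show whether that holds after wounding.

Her report should acknowledge that cutting may hide any benefit acting through skin or mucus.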